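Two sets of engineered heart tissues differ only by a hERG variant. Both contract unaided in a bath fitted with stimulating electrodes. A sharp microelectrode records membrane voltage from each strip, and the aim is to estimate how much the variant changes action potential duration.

At matched rate, approximate the duration difference as ΔAPD ≈ D + kΔV. Here D is the direct repolarisation effect, ΔV is the take-off voltage difference, and k is APD's sensitivity to that voltage.

If ΔV develops late in diastole, an earlier stimulus leaves only D. This mechanism is inferred, so test it by measuring APD, take-off potential and upstroke velocity both spontaneously, at overlapping cycle lengths, and under pacing.

Capture also requires a stimulus interval exceeding the refractory period, which tracks APD. Fast pacing therefore discards long-APD strips. Compare near 1 Hz or below where possible, and count capture failures.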